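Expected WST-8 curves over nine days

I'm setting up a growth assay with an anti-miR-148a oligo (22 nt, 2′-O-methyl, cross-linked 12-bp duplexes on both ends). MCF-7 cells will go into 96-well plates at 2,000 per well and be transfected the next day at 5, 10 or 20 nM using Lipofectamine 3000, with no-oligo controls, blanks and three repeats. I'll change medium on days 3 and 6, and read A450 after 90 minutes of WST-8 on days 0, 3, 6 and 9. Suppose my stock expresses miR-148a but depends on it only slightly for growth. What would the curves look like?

I'll start with the cells. With a doubling time of roughly 30 to 40 hours, 2,000 MCF-7 cells should become something like 10,000 by day 3 and several tens of thousands by day 6, approaching confluence thereafter. If they depend only slightly on miR-148a, even complete inhibition should slow that only a little.

Now I imagine getting a wrong answer with good blanks and healthy no-oligo wells. Those controls can't reveal toxicity from the oligo itself, which could mimic dose-dependent growth inhibition. To halve the day 6 signal, it would have to kill about half the cells initially or cut their growth rate by roughly a quarter. That seems unlikely at 5 to 20 nM. The 12-bp duplexes are too short to activate the usual long double-stranded RNA sensors efficiently, and 2′-O-methyl groups tend to dampen innate sensing. A scrambled oligo with the same cross-linked ends would be needed to attribute a small deficit to miR-148a, but I wouldn't predict substantial toxicity.

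The other hidden step is the late reading. Crowding and high absorbance could let slightly slower wells catch up. That is fairly likely by day 9, but it would only compress an already small difference, and days 3 and 6 would still expose a strong effect.

I expect all four curves to start together, rise clearly by day 3, climb steeply to day 6 and begin flattening towards day 9. The treated curves should lie on or just below the control, perhaps lowest at 20 nM, although the doses may be indistinguishable. Any gap should be clearest around day 6. A flat or strongly suppressed curve would not fit slight dependence.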